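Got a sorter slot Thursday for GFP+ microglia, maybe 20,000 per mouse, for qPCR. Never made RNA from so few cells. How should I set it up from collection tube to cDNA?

I'd sort straight into lysis buffer and use RNeasy Plus Micro, whose gDNA Eliminator column usually removes enough DNA at low input without DNase.

1. Keep cells cold, include a viability dye, and prepare low-bind tubes with 350 µL RLT Plus containing 1% beta-mercaptoethanol.
2. Aim for a sorted volume under about 100 µL, adding buffer if it exceeds 350 µL. Vortex immediately, freeze on dry ice and store at -80 °C.
3. Extract with the Eliminator column and carrier RNA, scaling the ethanol to your lysate volume. Elute in 14 µL.
4. Expect roughly 10 to 30 ng. Skip quantification, and reverse transcribe 10 µL with SuperScript IV VILO or similar, saving the remainder for no-RT controls.
5. Dilute the cDNA threefold, use 2 µL per well, and normalize to two reference genes.

Before Thursday, practice on 20,000 spare cells. Check DNA removal without RT, using gene primers that amplify genomic DNA, and add DNase if they give signal. Standard RNeasy Micro with on-column DNase also works. If your targets come up after cycle 32, consider targeted preamplification.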